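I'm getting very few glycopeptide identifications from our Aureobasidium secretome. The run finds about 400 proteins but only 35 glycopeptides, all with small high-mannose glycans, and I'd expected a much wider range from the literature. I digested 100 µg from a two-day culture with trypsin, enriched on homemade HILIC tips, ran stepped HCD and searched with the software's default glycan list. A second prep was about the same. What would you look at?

I'd look at the glycan list first. Defaults are usually mammalian and often end the high-mannose series at nine mannoses, so larger fungal glycans cannot be identified however good the spectra are.

Search the existing data with two HexNAc and 3 to 20 hexoses, plus a single HexNAc for endoglycosidase-trimmed sites. Search separately for O-linked hexoses on serine and threonine, since fungal secretomes are heavily O-mannosylated. An open search in MSFragger can reveal additions such as phosphate or pentose.

To locate the loss, count MS2 spectra containing the HexNAc oxonium ion at m/z 204.087, and check 163.060 for hexose. Thousands of unassigned glycan spectra point to the search, while very few point to the preparation or acquisition.

Enrichment is my next suspect, especially if those 400 proteins came from the HILIC eluate. Load and wash in 80% acetonitrile with 1% TFA, elute in aqueous 0.1% TFA, and use a few milligrams of sorbent per 100 µg. Aureobasidium also makes pullulan, which can compete for the tips. If the supernatant is viscous or you see hexose ladders, clean up the digest on C18 before HILIC. Acetone or ethanol precipitation brings pullulan down with the protein. Enrich a known glycoprotein digest, such as yeast invertase, both alone and spiked into your sample. Failure in both implicates the tips or method, and failure only when spiked implicates the matrix.

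If enrichment works, extend the precursor scan to at least m/z 2000, include charges 2 to 6 and try collision energies of 20, 30 and 40. Adding chymotrypsin or Glu-C helps with oversized tryptic peptides.

Should the range stay narrow, profile PNGase F-released glycans by MALDI. Small glycans there too would suggest that this is what your culture contains, perhaps through trimming by secreted mannosidases or because of the medium. Aspergillus fumigatus can make larger N-glycans in Sabouraud broth that are undetectable in minimal medium. Aureobasidium may differ, so at that stage compare a defined and a complex medium, each with an uninoculated blank.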